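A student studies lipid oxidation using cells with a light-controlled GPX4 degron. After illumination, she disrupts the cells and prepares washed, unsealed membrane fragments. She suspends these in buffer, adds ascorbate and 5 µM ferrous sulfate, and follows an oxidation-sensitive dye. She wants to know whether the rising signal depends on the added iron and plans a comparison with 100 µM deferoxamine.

**When can deferoxamine mislead?** In intact cells rapidly stripped of GPX4, poor entry can leave triggered cells unprotected despite hours of pretreatment. Those experiments need a permeable chelator, such as 100 µM 2,2′-bipyridyl.

**Does that concern apply here?** It does not, because the fragments are unsealed and the iron is in the buffer, fully accessible.

**How should she proceed?** She should add deferoxamine before the iron and compare oxidation rates with vehicle. Suppression supports iron dependence. Chelator findings vary between labs, so she should check against a sample without added iron.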